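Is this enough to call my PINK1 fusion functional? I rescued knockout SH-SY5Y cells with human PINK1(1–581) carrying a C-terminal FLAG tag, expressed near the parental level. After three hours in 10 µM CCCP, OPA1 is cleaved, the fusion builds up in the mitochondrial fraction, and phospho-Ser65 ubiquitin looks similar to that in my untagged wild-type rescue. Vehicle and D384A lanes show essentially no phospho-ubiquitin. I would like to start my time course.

Yes, your reading is sound, and you can start the time course.

Mitochondrial accumulation becomes misleading when PINK1's targeting region is replaced with a direct outer membrane anchor. Those fusions can be plentiful yet yield no detectable ubiquitin or Parkin phosphorylation after depolarization, despite reports of Parkin recruitment. They probably miss a necessary interaction with the TOM complex. That evidence is narrow and differs among labs, so check phosphorylation directly if you ever build one.

Your construct contains residues 1–581 with only a small tag added. It therefore retains its native route through TOM, along with the helix from Ile111 that packs against the C-terminal extension. You have also measured the kinase's product, and the D384A lane shows that the signal depends on its catalytic activity.

Quantify as usual. Divide phospho-ubiquitin by a mitochondrial loading control and express it relative to the CCCP-treated untagged rescue. Do the same separately for PINK1, keep your vehicle and D384A controls, and repeat with independent cultures. You do not need additional targeting constructs.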